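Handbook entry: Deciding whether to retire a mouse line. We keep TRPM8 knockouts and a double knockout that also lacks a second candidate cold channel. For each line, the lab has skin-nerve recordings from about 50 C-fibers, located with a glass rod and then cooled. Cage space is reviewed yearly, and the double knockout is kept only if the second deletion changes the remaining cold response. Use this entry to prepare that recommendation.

These recordings come from whichever fibers the rod encounters, so rare, vigorous cold responders can go unsampled even when mechanosensitive. Different lines can then look identical.

1. Hold the bath at 33–35°C, because cooler baselines can mask these fibers.
2. Pass ice just above the corium without contact, so that cold alone reveals them.
3. Isolate each responding unit and apply controlled cooling to measure its strength.
4. Log at least 100 filaments per line, including negatives, so absences are comparable.
5. Calculate prevalence from rod-found units only, because ice favors strong responders.

Decide after comparing both samples.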